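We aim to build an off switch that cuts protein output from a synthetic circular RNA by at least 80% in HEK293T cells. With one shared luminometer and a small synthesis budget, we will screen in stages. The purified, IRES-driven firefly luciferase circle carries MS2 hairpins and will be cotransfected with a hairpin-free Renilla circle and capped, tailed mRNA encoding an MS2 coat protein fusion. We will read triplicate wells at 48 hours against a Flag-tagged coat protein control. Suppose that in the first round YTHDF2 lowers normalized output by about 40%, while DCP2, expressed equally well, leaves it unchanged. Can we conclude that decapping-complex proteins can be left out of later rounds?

Let's first ask whether the DCP2 result is a believable negative. Poor expression is excluded by the premise, and the YTHDF2 effect suggests that tethering works and that the assay can detect repression. The Flag control accounts for coat protein simply occupying the hairpins. Could DCP2 have lowered Renilla too, hiding an effect in the ratio? Both reporters are uncapped circles, so it has no direct route to either, and we already have the raw counts to reveal any large indirect change. Luciferase made before the fusion accumulates could blunt repression, but that applies to YTHDF2 as well.

Now we ask what DCP2 actually represents. It hydrolyses a 5′ cap, exposing the RNA to the exonuclease XRN1. Our circle has neither a cap nor a free end, so no effect is what we would expect from perfectly functional DCP2. YTHDF2 differs in being an adaptor that recruits several activities, reportedly including endonucleolytic cleavage, which can open a circle. We have therefore compared an enzyme lacking its substrate with an adaptor that has other ways to act.

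Do DCP2's partners share its limitation? Not necessarily. DDX6, PATL1 and LSM14A participate in translational repression and in packaging RNA into repressed complexes, while DCP1 and EDC4 provide scaffolds for many interactions. These functions needn't involve removing a cap, and our goal is less protein, whether or not the RNA is destroyed. We might hope that tethered DCP2 would have recruited these partners anyway, but an overexpressed catalytic subunit need not assemble a working repressor. Whether they can inhibit our particular IRES remains open, since that depends on which initiation factors it uses.

So we can't exclude the group on this result. With our best hit only halfway to the target, doing so carries a real risk of discarding a stronger repressor. We should drop DCP2 itself and give two next-round slots to noncatalytic partners of the decapping enzyme, such as DDX6 and PATL1.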